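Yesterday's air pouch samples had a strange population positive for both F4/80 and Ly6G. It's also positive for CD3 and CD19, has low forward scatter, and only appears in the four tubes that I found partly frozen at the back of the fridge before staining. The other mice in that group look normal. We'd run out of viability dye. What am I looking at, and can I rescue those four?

Those are almost certainly dead cells from the partial freezing. Ice ruptures membranes, so forward scatter falls and antibodies stick indiscriminately, giving you that impossible mix of macrophage, neutrophil, T cell and B cell markers.

I wouldn't trust those four for counts or percentages. You can plot CD3 against CD19, remove the double-positive diagonal and the low-scatter events, and take a qualitative look at what's left. However, neutrophils survive freezing particularly badly, so the remaining cells are a biased sample. Adding viability dye now won't undo that, and won't be meaningful if they've been fixed.

Exclude all four on the basis of the freezing, record why, and replace those mice if the group is now too small, with some concurrent controls. Any counts, cytospins or cell-free supernatants taken before the tubes froze are still usable.

Next time, keep the lavages on wet ice and stain the same day, with Fc block and a viability dye. If you run out again, DAPI or propidium iodide from a neighbouring lab will do for unfixed cells, added just before acquisition. It's also worth checking whether any antibodies were at the back of that fridge, since PE, APC and their tandems tolerate freezing poorly.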